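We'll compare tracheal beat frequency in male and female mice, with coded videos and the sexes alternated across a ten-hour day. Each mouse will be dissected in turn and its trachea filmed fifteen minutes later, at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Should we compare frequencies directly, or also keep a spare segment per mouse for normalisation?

Best answer: Observer bias is already handled by your coding. A long session does raise another question, because excised tissue can change as it waits, making late samples unlike early ones. Your bath sustains frequency for twelve hours without added calcium, magnesium or buffer, yet over hours the beat quickens by roughly a third, for no known reason. Without glucose it slows.

To distort a comparison, though, that drift needs unequal times in the bath. Your last trachea is fifteen minutes old when filmed, just like your first. Compare the frequencies directly, using one average per mouse, and skip the spare segments.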